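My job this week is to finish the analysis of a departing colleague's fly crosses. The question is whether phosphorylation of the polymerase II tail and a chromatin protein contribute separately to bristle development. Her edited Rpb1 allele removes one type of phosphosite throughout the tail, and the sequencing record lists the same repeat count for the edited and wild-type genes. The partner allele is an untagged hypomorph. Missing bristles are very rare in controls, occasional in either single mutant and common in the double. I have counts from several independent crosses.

Before calculating anything, I want to be sure that these flies differ in only two ways. Had she built the substitutions into a trimmed tail, I would be looking at a triple mutant, and the enhancement might depend on the missing repeats. The sequencing record rules that out, since the repeat count is unchanged. I can use her crosses as they stand.

For each cross, I will calculate the fraction of affected flies, comparing animals of the same sex raised at the same temperature. Calling the single-mutant fractions a and b, I expect about a + b − ab if the effects are independent, or roughly the larger fraction if they are epistatic. My error estimates should reflect variation among crosses.

If the double mutant lies convincingly above independence, I will report synergy and describe separate contributions as plausible. I will also note that a hypomorph can synergize with another partial defect in its own pathway. Scoring a second trait in the existing stocks will show whether the interaction extends beyond bristles.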